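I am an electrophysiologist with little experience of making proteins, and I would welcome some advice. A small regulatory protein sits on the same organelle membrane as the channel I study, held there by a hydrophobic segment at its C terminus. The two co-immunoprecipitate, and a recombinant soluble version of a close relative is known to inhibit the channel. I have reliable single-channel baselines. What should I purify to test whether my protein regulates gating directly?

Most people would copy the relative's construct and drop the hydrophobic segment to ease purification. That risks removing the activity you want to measure. Purified Bcl-2, for instance, inhibits IP3R1 without its anchor, while its relative Bcl-xL apparently needs one. How widely this applies is uncertain, so let your own comparison decide.

Purify the complete protein, tagged at the N terminus, and make the truncation only to run beside it. Use intact mass to confirm that the tail is present, because the expression host may remove it without visibly changing the gel band.

Next, titrate both versions in a separate membrane assay of a known function. For a Bax inhibitor, that could be suppression of dye release from liposomes. Do this even if the spectra and melting curves look excellent, as a stable fold can coexist with very weak activity.

Then record at submaximal and threshold agonist levels with vehicle, several matched doses of each version, and the relative as a positive control. Adopt the truncation for later recordings only if it matches the complete protein.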